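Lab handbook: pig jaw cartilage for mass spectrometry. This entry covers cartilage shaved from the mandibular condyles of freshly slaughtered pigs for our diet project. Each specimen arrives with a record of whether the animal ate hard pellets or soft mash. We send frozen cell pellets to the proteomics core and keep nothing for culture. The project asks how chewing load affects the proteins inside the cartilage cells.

A quick analysis of conventionally isolated cells could credit chewing with stress proteins made in the collagenase tube. HMOX1 can climb around a hundredfold there.

1. Immediately fix about 1.5 g of fragments in 0.1% paraformaldehyde for 2 hours at 4°C, then rinse in PBS. This step matters most because it arrests the cells before isolation. Hurrying and blocking translation still allow short-lived proteins to decay. Avoid 4% fixative, which may impede digestion and extraction.
2. Incubate at 37°C in 0.1% pronase for 1 hour, then agitate overnight in 0.1% type I collagenase. These enzymes can still loosen lightly crosslinked matrix.
3. Strain at 100 µm, spin at 300 × g for 5 minutes, and wash well before freezing, since serum and enzymes contaminate spectra.
4. Request SDS lysis, S-Trap digestion and data-independent acquisition, which can reach about 7,000 proteins despite fixation.
5. Before routine use, fix matched halves before and after digestion, because jaw fibrocartilage needs its own pilot. Early fixation should keep HMOX1 low and preserve BNIP3.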